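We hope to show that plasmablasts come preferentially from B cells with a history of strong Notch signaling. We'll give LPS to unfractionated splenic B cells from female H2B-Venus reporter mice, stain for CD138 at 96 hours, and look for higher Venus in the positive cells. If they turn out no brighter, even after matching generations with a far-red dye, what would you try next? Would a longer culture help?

Consider what your design asks of the label: it has to survive the very transformation whose origins you are studying. Where a transformation can erase evidence of the past, examining its end products cannot distinguish cells that never had the mark from cells that lost it.

For you, the transformation is plasma cell differentiation, and the known trend runs against your hope. Division for division, cells higher in CD138 are more often reporter-low. Waiting is unlikely to help, as most plasma cells in vivo are dim too, and you might abandon a sound hypothesis. Accelerated protein loss is one possible explanation. Another is selection, since about half of marginal zone cells are dim before culture, retain high levels of the Notch target Hes1, and appear more disposed to differentiate. The evidence is correlative and comes from one reporter line.

Endpoint Venus is not just past signaling divided among daughters, so move your comparison to the start. Sort follicular cells, bright marginal zone cells and dim marginal zone cells, cutting at the valley between the two Venus peaks. Measure Hes1 and Dtx1 in each, then culture them separately and compare CD138 at equal divisions. In the bright culture, check whether background-subtracted Venus falls below its starting value divided by 2^n after n divisions, using only generations where that prediction exceeds background.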